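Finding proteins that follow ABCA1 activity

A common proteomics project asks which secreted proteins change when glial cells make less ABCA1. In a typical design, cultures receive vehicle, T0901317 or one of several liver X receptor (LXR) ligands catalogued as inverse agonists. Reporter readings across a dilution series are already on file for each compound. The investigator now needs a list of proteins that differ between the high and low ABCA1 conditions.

The protein list depends on correct groups, and catalogue labels or chemical kinship cannot supply them. BE1218, although called an inverse agonist, appears on limited evidence to partially activate the astrocytoma ABCA1 reporter that its relatives GSK2033 and SR9238 suppress. Pooling such compounds blurs the contrast.

First convert the readings from the same cells and medium to 100 × (compound − vehicle)/(T0901317 maximum − vehicle). At the concentration used for proteomics, assign clearly negative compounds to the low condition and keep partial activators separate. Use LXRβ coactivator recruitment as corroboration, and then compare proteins.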